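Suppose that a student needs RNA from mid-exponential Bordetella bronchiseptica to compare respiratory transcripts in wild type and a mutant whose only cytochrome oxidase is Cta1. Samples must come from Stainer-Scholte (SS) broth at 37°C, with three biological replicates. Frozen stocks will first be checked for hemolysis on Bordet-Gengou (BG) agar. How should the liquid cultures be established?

The work involves two unlike growth environments, with the path between them unspecified. Such gaps matter because physiology has a memory: what an organism can do today depends partly on how it lived yesterday. Raising nematodes just four degrees warmer nearly eliminates one kind of granule normally induced by a later heat shock, possibly through acclimation.

For the student, yesterday is the BG plate and today is the broth. Joining them by the shortest path would yield no mutant culture to harvest, and invite the mistaken belief that Cta1 alone cannot support one.

Although the cause is unknown, Cta1-only colonies from BG fail in SS broth, whereas those from SS agar grow much like wild type. The student should allow the mutant 72 hours on BG and wild type 48, then restreak each once on SS agar containing the broth's supplement. Once pickable, three colonies per strain should seed separate starters. Wild type needs the extra plate too, so that the transcripts come from cells with matching histories.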